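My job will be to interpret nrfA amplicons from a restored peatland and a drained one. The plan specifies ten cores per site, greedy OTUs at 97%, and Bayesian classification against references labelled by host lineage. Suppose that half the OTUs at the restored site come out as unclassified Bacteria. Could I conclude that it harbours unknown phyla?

I would be treating a failure to agree on a label as proof of novelty. Yet when a gene's tree cuts across its hosts' taxonomy, even a familiar sequence can go unnamed, probably because its close matches pull the vote towards different taxa.

Some nrfA clades span several phyla, so I could be announcing new organisms where there are only known clades. The result wouldn't support that claim.

I'll assign each reference copy to its gene clade, prefix every rank (`CladeX_Bacteria;CladeX_Phylum;` and so on), and compare classifications using otherwise identical references. If labelling is the trouble, many unnamed OTUs should acquire a clade. I'll also use OptiClust at 97%, since greedy clustering can cost further resolution. Whatever remains unnamed goes on a protein tree, where it could support a new gene lineage, though still not a new phylum.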